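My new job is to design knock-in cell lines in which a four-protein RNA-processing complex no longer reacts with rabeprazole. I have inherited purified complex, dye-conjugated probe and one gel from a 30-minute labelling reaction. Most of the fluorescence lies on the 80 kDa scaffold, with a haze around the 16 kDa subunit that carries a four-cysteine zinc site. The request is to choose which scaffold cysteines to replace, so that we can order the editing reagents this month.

Before choosing residues, I need to know that the scaffold really reacts first. This probe forms a disulfide, and half an hour among uncapped thiols allows it to migrate or fall off. A hazy zinc subunit beside a bright partner fits that explanation. I could spend months editing cysteines that merely receive the label.

A quench at the end would be too late. I need N-ethylmaleimide (NEM) in the tube throughout a short reaction, catching both surface thiols and any ligands released as zinc leaves. Cysteines still on the metal are largely protected from NEM and remain able to capture probe.

I'll thaw the complex on ice and bring it to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, with no reductant or chelator. To 10 µL I'll add 10 µL of fresh 40 mM NEM in that buffer. After ten minutes at room temperature comes 10 µL of 3 µM probe, making 1 µM probe and roughly 13 mM NEM. At 2.5 minutes I'll add non-reducing sample buffer, then run and scan the gel.

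The evidence behind this is slim, so I'll compare 0, 1, 10 and 50 mM NEM and take the lowest that gives a distinct, selective band. I'll also measure intact masses after NEM alone. The increase divided by 125 Da should roughly match the number of cysteines outside the zinc site. A higher count would warn me that the site is being alkylated. Losing all signal could mean a fragile site or a free-cysteine target, and this method suits neither. I won't infer occupancy from intensity.

My negative controls will be the thioether probe, reduction after labelling, and 2.5 mM EDTA with 1% SDS, since EDTA alone does little.

If the small subunit now holds the label, I'll mutate several of its ligands separately in recombinant protein, as one may be dispensable. Those results will decide which knock-ins we order.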